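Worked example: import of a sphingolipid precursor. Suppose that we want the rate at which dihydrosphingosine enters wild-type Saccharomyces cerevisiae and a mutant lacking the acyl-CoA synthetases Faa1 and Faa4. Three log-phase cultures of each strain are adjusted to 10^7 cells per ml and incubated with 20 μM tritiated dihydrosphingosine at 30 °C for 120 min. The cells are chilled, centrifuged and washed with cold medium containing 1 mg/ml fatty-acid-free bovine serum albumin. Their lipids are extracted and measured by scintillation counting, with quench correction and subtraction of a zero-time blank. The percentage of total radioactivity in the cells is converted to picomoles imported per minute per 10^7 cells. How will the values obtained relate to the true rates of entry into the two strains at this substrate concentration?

Cell-associated radioactivity records entry minus exit. Dividing it by time gives the entry rate only while accumulation is linear, before the substrate runs down or much label returns to the medium.

Two hours is far too long to assume this. Long-chain bases enter yeast within minutes, and each millilitre holds only 20 nmol. Even complete uptake would give a calculated rate of just 167 pmol per minute per 10^7 cells. If accumulation levelled off at 15 minutes, for example, the result would be at least eightfold too low.

Could faster export make the mutant look like a slower importer? Over this period it could, because yeast export long-chain bases, and Faa1 and Faa4 also help recycle their breakdown products into retained lipids. Conversely, a slower importer could catch up as the wild type plateaus, hiding a real defect.

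The values will therefore underestimate both entry rates, probably severely, and their ratio will be unreliable. Instead, sample at about 1, 2, 3 and 5 minutes and compare the initial linear slopes.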